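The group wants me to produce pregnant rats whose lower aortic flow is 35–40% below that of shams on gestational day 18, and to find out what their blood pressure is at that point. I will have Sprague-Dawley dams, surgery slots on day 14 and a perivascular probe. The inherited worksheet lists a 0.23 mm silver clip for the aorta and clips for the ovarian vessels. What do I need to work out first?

The gap comes first. I cannot read 35–40% off the name of the model, because the worksheet's clip causes a fall of roughly 85% when it goes on. My dams would begin with severe ischemia of the legs and uterus. Some flow might return over the following hours or days, but I have no grounds to assume it lands on my target.

Could I avoid the aorta altogether? Four 0.10 mm clips, one on each uterine and each ovarian artery, would raise pressure and spare the hindquarters. They leave aortic flow intact, though, and reduced aortic flow is what I was asked for. I need to calibrate.

First, I will pilot about 0.43 mm in a few dams. It is only a rule of thumb from practice, and it is meant for the acute reduction, so I will have neighboring sizes ready.

Second, with anesthesia held even and the probe distal to the clip site, I will collect ten minutes of flow before clipping and five after. The initial percentage drop is 100 × (before − after)/before.

Third, I will put shams through the same dissection, clipping only fat. Their flow should not move.

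Fourth, and most important for this assignment, I will measure clipped and sham dams on day 18 under matching conditions. The number that selects my gap is 100 × (1 − mean clipped flow/mean sham flow) on that day. Above 40%, I try a wider clip; below 35%, I try a tighter one.

Fifth, I will measure pressure in those animals. Opening the gap could cost us the hypertension, and the group should know that result before committing a full cohort.

I will report the placement and day-18 reductions separately, and order the main batch of clips in whichever size meets the day-18 target.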